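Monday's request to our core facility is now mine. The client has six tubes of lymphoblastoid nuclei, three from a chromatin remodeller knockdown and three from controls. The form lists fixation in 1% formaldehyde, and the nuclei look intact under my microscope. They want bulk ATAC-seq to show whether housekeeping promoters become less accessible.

Formaldehyde plus a promoter question points me to 55 °C for the half-hour tagmentation. Our routine 37 °C gives better start site enrichment only in native material. After fixation, I would expect it to deliver about two thirds of what the hotter reaction does.

I should warn the client that mitochondrial reads will climb and enhancer coverage will dip slightly. CTCF sites might benefit, but I cannot promise that. With so little validation available, I will check both settings on a control aliquot, then treat all six tubes identically.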